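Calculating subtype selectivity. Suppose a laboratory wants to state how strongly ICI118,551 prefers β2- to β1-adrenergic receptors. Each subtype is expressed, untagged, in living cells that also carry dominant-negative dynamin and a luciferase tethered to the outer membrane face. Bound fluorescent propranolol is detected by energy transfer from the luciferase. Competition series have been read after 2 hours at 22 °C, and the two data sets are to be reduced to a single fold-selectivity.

Most people would fit two sigmoids and divide the affinities, trusting the dynamin mutant to keep surface receptor constant. Yet blocking endocytosis leaves delivery to the surface open. At room temperature, low ICI118,551 concentrations push the β2 signal above tracer alone, possibly through receptor externalization, although that is untested. Any resulting error in the fitted IC50 passes straight into the selectivity.

Repeat the 2-hour incubation on ice, which restores a normal β2 curve. Chill both subtypes so that their affinities are comparable, and include room-temperature duplicates, since the behavior of β1 needs its own check. Read promptly, subtract the tracer-free ratio and normalize to tracer alone. Inspect the low doses for reproducible values above 100%, without trimming them or constraining them away, and fit a one-site model only to monotonic curves.

For each subtype, calculate Ki = IC50/(1 + [tracer]/Kd), using its own Kd measured on ice. Selectivity is Ki(β1)/Ki(β2). Verify that longer incubation shifts neither IC50, and quote the temperature, because cold can alter affinity.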